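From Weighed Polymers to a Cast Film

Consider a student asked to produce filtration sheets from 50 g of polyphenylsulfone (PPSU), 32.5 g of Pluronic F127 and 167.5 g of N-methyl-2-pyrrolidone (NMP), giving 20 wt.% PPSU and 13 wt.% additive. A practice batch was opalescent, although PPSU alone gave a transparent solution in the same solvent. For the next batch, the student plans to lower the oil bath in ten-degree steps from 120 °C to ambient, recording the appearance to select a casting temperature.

That survey would wrongly suggest that the recipe is unusable, because every step lies inside the two-phase region. These mixtures separate on heating, and adding F127 lowers the temperature at which they do so. With 10–15 wt.% additive at this PPSU content, two phases are present from 20 °C up to the solvent's boiling point near 200 °C.

The route to a homogeneous liquid runs below ambient. Once mixed in the cold, the components are slow to part again, so the solution can be brought back to room temperature and cast while metastable.

1. Stir the polymers vigorously in NMP at 120 °C for about 5 hours.
2. Degas in the closed flask at 60 °C for about 12 hours. This is the last time the dope may be heated.
3. Cool to room temperature. Cloudiness is normal here, and any layers should be gently recombined.
4. Seal the flask and chill it to about −16 °C, initially overnight. This is the decisive step, and gelation does not mean it has failed.
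5. Allow a few hours for an unassisted return to 20–25 °C. Keep the seal intact so that moisture cannot condense inside.
6. Inspect for transparency, smooth flow and the absence of layers or gel fragments. If haze lingers, chill for longer before altering the composition.
7. Reserve a small sealed sample. Spread the remainder without delay, using a room-temperature plate and blade, and immerse the film in the water bath. Do not warm the dope to thin it or release bubbles.
8. Follow the turbidity of the reserved sample to learn how long future batches will remain workable.

The phase behavior is known mainly from visual observation of one grade of each polymer. Minimum chilling time, shelf life and the adequacy of milder cooling remain unsettled. With other grades or proportions, examine sealed samples above and below ambient, including some that are chilled and brought back.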